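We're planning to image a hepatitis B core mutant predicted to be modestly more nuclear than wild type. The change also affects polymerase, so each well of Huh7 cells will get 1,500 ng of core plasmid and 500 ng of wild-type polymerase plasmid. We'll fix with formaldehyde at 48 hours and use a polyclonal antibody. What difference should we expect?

You're seeking a small difference while supplying one component liberally, and oversupply often makes variants converge. Two signalling proteins of unequal potency can drive a reporter equally when overexpressed, probably because the response hits its ceiling.

In your case, excess polymerase tends to hold core in the cytoplasm. At 1:3, expect a possibly weakened phenotype that you could mistake for none. The size of the bias is unknown.

Start below 1:5 by mass, say 250 ng of polymerase plasmid with 1,750 ng of core plasmid, and include wells without polymerase. Don't assume wild type will be cytoplasmic, as it can be nuclear early or at low expression. Run it with the same dose, timing and antibody, and confirm similar expression by Western blot.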